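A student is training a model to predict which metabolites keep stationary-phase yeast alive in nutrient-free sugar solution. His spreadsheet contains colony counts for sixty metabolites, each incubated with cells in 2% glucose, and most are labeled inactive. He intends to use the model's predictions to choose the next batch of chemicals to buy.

1. Why might the model recommend poorly?

Its inactive class may contain strong protectors, because 2% glucose (110 mM) can obscure roughly thousandfold rescue.

2. Would an equally lethal dose give the same labels?

It might not. Killing can saturate near 10 mM, while rescue becomes harder with further glucose. Evidence across strains is lacking, so he should titrate his own.

3. What should precede training?

He should retest at the lowest fully killing dose and at 110 mM, compare log10(treated survival / untreated survival) with confidence intervals, and label each metabolite separately by dose.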